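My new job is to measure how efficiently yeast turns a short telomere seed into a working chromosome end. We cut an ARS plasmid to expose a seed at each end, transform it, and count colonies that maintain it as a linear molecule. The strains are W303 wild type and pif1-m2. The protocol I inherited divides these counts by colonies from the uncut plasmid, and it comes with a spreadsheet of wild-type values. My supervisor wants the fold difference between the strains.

I should measure competence in both strains with a CEN/ARS plasmid that has the same marker and no telomeric repeats. Our uncut plasmid needs no repair, but it still carries seeds, and a seed-bearing circle can fail to transform pif1-m2 altogether. Pif1 acts on telomeric DNA, so the repeats may hinder establishment or maintenance. A depressed denominator would look like better telomere formation, which is just the result I would be inclined to believe.

That failure comes from one fragmentation vector in S288C, with no test of the mechanism, so I must pilot both circles in W303. I will plate the whole pif1-m2 transformation for the seeded circle, without expecting that to rescue it. If its yield relative to the seed-free plasmid is similar in both strains, it remains usable.

Otherwise, portions of each preparation get 100 ng of cut DNA or seed-free control. Efficiency is cut-DNA colonies divided by control colonies, each corrected for the fraction plated, over at least three independent experiments. I will remeasure wild type too, because the spreadsheet uses a different denominator.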